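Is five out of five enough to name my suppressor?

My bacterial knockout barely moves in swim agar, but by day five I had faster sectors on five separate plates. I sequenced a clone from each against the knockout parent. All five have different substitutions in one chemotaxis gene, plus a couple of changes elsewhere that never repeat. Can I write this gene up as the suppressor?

Accepted answer: Not yet. Five hits show selection, but days of swimming outward can enrich mutations that help healthy cells too.

Put several wild-type colonies through the same five days, purify clones from their rims, and sequence them against their own parent. If your chemotaxis gene changes there as well, at any position, it is probably a general spreading adaptation. Then check whether those knockout-only, unrepeated changes share a pathway, which would make them stronger candidates.

How commonly this happens is poorly established, so confirm by introducing each candidate into the original knockout.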